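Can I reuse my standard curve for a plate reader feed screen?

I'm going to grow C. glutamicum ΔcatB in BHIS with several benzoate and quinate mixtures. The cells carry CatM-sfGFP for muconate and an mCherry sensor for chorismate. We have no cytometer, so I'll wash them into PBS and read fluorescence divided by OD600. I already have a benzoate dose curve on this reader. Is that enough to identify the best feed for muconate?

No, that curve will underpredict the green signal from your mixtures. In your strain and medium, as little as 0.1 mM quinate strengthens the response to benzoate, with or without the chorismate sensor. You wouldn't spot this by testing the compounds separately, since quinate has no known route to muconate and should give only background green signal by itself.

Here is how to measure the effect and deal with it.

1. Dilute an overnight BHIS culture 1:100 and grow it at 30°C until OD600 is near 0.6.
2. Put 180 μL of culture and 20 μL of inducer in each well of a deep-well plate. Shake for about 16 hours at 30°C and 1000 rpm.
3. Wash into PBS, dilute into your reader's linear range, and record blank-corrected fluorescence per OD600 in both channels. Call this F.
4. Run that assay on each compound at 0, 0.1, 1, 3 and 10 mM. Pick a benzoate dose that allows normal growth and leaves the sensor room to rise. Above about 1 mM, it can cost you both signal and cell density.
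5. Set up replicates with no inducer, benzoate (A), quinate (B) and the two together. This is the comparison that matters most.
6. For each channel, work out E = (F_AB − F_B)/(F_A − F_none). Keep a single-compound curve only at doses where quinate alone gives background and E matches 1 within replicate scatter.
7. To get rid of the enhancement, delete qsuB. With both compounds at 3 mM, this eliminates it while the muconate response to benzoate alone stays similar. Redo your mCherry calibration afterward, as the deletion increases that sensor's response to quinate. If you need qsuB, start by trying standards that contain your samples' quinate dose.

Extra brightness doesn't guarantee extra product, so take the leading feeds from the plate and choose among them by HPLC or LC-MS.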